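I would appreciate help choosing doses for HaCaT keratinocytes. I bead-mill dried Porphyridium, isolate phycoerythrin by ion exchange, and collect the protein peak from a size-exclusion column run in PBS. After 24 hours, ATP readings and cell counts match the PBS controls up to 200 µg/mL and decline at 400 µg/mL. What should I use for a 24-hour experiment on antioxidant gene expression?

Use 100 µg/mL as your top dose, which is half the highest concentration your cells tolerated.

Toxicity limits from dried algae can mislead when the powder is lysed and applied as a crude extract. Growth-medium residues then reach the cells too, and the biomass needs washing in isotonic medium before disruption. Your material, however, comes off a size-exclusion column in PBS. That separates the large protein from salts and other small solutes, so the ordinary reading of your dilution series applies and the preparation can stay as it is.

Treat the cells with 25, 50 and 100 µg/mL, keeping the PBS volume equal in every well. Include a vehicle control and a known inducer of your target genes. Match the seeding density, serum content and exposure time to your range-finding plate, since each can shift tolerance. Confirm viability in parallel wells when you harvest RNA, and repeat on at least three independent passages. If you later need a higher dose, first test intermediate concentrations between 200 and 400 µg/mL.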